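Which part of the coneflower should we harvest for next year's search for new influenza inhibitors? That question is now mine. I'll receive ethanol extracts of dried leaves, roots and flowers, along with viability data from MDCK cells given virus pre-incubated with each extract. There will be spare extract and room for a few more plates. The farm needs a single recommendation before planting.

If leaves win, I need to know whether that just reflects their being green. Ethanol leaf extracts commonly contain the chlorophyll product pheophorbide A, traces of which can fully explain protection in SARS-CoV-2 pretreatment screens. That result varies by lab and isn't established for influenza, so the spare plates go to checking it.

First I'll measure the pigment in all three tissues' extracts by HPLC at 650 nm. Then I'll run pure compound over those levels, matching the extracts' light exposure. As it's a photosensitizer, one plate stays strictly covered, and a drop in protection there means standardizing our lighting.

No activity under ordinary handling means I recommend the most protective tissue. Activity means I start with a three-run pigment curve and predict each extract's protection from dose times pigment mass fraction, staying below toxicity and saturation. Roots with negligible pigment get compared against zero, with about ten percentage points of noise.

In that case I'll recommend the tissue that tops 80% protection and significantly exceeds its prediction, after multiplicity correction, in independent runs.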